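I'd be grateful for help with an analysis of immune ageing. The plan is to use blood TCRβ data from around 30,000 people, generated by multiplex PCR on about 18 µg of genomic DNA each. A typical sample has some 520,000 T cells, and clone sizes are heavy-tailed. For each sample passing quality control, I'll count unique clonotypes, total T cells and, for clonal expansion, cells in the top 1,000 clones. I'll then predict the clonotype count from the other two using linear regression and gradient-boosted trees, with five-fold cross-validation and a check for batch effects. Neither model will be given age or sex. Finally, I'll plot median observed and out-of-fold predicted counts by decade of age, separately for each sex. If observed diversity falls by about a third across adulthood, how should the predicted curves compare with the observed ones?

Let's follow the cells into the final count. Our 18 µg of DNA represents roughly 2.8 million nucleated cells, of which about 520,000 register as T cells. Most of the body's rare clones stay behind in the donor, so we're measuring richness in the sample. Each detected T cell then lands in one of three places: a top 1,000 clone, the first copy of another clonotype, or an extra copy of one of those smaller clones.

That gives us an exact identity. Unique clonotypes equal total cells, minus cells in the top 1,000, plus 1,000, minus the extra copies in smaller clones. Our models are given everything except that last term.

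Could ageing hide there, given that 1,000 is an arbitrary cutoff? As a rough illustration, a fall from 360,000 to 240,000 clonotypes loses 120,000. To miss a quarter of that, we'd need 30,000 additional repeat cells below the cutoff, unrelated to either predictor. With heavy-tailed sizes, though, the largest clones carry much of the variation in expansion, and the remainder is dominated by singletons. Intermediate clones also tend to expand alongside the largest, so the models can learn their contribution. Moving the cutoff severalfold should change the coefficients much more than the predictions.

We also lose some templates during PCR, but that lowers both total cells and clonotypes in the same sample, largely preserving their relationship.

So we should expect the predicted curves to lie almost on top of the observed ones, reproducing the decline of about a third and most of any sex difference. The trees should handle curvature slightly better, with perhaps small misses at the extreme ages. Neither model needs age or sex, because their effects arrive through fewer sampled T cells and greater expansion. The agreement will be partly arithmetic, so it describes how sampled diversity falls without establishing the cause.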